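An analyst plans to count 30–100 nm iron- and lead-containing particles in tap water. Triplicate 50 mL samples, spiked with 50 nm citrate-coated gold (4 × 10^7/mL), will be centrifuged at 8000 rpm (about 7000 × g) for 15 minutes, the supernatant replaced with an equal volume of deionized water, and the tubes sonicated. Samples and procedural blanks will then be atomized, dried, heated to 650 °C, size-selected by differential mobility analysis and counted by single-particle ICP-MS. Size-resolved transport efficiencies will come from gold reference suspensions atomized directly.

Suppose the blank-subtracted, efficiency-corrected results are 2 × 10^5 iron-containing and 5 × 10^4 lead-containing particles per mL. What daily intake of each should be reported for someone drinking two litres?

Centrifugation recovers particles according to their settling speed, which scales with diameter squared and excess density. At 7000 × g for 15 minutes, 50 nm gold can settle roughly 15 cm, enough to pellet. An iron oxide particle of density 4 g/cm³ settles roughly 10 cm at 100 nm, but only 1 cm at 30 nm. In a tube holding several centimetres of water, most of the smallest particles are discarded with the supernatant. Lead minerals are usually denser, but their small particles are also partly lost.

The transport correction misses this loss because its standards bypass centrifugation, and good recovery of the gold spike would be falsely reassuring.

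Multiplying by 2,000 mL gives 4 × 10^8 iron-containing and 1 × 10^8 lead-containing particles per day, but these should be reported only as lower bounds based on recovered particles. Actual intake could be several times higher if small particles dominate. Estimating it requires size-resolved recovery measurements with particles of similar density, or a validated separation such as ultracentrifugation.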